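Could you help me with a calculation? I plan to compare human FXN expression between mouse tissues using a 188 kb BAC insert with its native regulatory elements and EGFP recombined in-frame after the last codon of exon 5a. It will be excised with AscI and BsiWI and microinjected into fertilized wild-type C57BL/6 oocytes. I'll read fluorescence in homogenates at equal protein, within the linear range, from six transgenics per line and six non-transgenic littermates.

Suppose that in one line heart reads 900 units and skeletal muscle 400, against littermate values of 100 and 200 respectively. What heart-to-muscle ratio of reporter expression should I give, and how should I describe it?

Give a heart-to-muscle ratio of 4. Subtracting each tissue's own littermate background leaves 900 − 100 = 800 units for heart and 400 − 200 = 200 for muscle. The raw ratio of 2.25 understates the difference because it includes autofluorescence.

You could write: "In this line, background-corrected FXN-EGFP fluorescence per unit of total protein was fourfold higher in heart than in skeletal muscle." This describes steady-state fusion protein abundance under human FXN regulatory elements, reflecting both synthesis and turnover.

EGFP is larger than frataxin, so it is natural to wonder whether the fusion still works as frataxin. That would matter if the mice depended on it, as in a knockout rescue. Yours retain both normal mouse Fxn alleles, and the measurement only requires the EGFP to fluoresce. The same fusion is also being read in both tissues, so any loss of frataxin function gives no reason to change the ratio.

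Equal protein loading and readings within the linear range make the subtraction and division valid, and both tissues share the line's copy number and integration site. Calculate the corrected ratio for each of the six transgenics and report it with a confidence interval that allows for uncertainty in the backgrounds, presenting each line separately.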